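Dear student,

Glance at a fungus whose transcription factor carries a green fluorescent tag, and you might take steadily bright nuclei to mean a stable factor. But the factor can be destroyed while the tougher tag goes on glowing, as a blot separating the two reveals. Any sufficiently durable label can keep testifying for something that has gone.

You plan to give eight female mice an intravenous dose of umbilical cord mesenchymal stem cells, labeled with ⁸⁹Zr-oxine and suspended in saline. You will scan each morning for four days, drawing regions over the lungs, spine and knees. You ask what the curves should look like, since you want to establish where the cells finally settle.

Your scanner also follows only the tag, over a period long enough for its owner to perish. Read zirconium for the fluorescent protein and stem cells for the factor, and you can foresee exaggerated persistence. There is one difference: the fungal tag probably stays put, whereas metal from dying cells enters the blood and deposits in bone. Expect the lungs to fade and the spine and knees to brighten, giving a convincing picture of migration even if hardly any cells arrive.

That mobility lets you intervene. Injecting killed cells would merely demonstrate the problem, but deferoxamine sends most of the freed metal out of the body and seems to leave live cells labeled. Inject 50 mg/kg into muscle half an hour before the cells, and continue three times daily until your final scan, alternating legs. Leave one group unchelated. Its bone signal should keep climbing, while that of the treated mice should fall after about a day.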